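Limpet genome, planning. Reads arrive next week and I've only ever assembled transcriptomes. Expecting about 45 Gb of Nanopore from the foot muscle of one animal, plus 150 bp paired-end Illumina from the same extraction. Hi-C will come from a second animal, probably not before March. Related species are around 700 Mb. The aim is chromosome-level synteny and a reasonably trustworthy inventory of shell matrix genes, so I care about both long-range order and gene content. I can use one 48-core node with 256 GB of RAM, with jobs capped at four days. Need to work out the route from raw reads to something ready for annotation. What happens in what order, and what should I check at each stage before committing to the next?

Build polished, purged contigs now, then scaffold when the Hi-C arrives. You have about 64x, which is plenty, and heterozygosity will probably be the main difficulty.

- Check the long reads with NanoPlot, hoping for an N50 above 15 kb. Ask for super-accuracy basecalls and the raw signal.
- Trim the Illumina reads with fastp, then estimate size and heterozygosity using 21-mers in GenomeScope.
- Assemble with Flye (--nano-hq) and, for R10.4.1 reads, hifiasm (--ont). Both should fit your node, and Flye has --resume. Look for a megabase N50 and metazoan BUSCO completeness around 95%.
- Polish Flye contigs with Medaka, then once with Illumina reads using NextPolish. Aim for a Merqury QV approaching 40.
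- Run purge_dups, checking that length approaches your estimate and duplication falls without losing completeness.
- Remove contaminants with BlobToolKit and set aside the mitochondrion.
- Scaffold with YaHS and curate in Juicebox, aiming for over 90% in chromosomes. The second animal is fine for this, but don't polish with its reads.
- Soft-mask with RepeatModeler and RepeatMasker, ready for BRAKER3.

Shell matrix genes are often repetitive and tandemly duplicated, so check read depth across them and search the purged sequence before trusting copy numbers. Preserve mantle for RNA-seq now if you can, because homology alone misses many, and flash-freeze the Hi-C tissue.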